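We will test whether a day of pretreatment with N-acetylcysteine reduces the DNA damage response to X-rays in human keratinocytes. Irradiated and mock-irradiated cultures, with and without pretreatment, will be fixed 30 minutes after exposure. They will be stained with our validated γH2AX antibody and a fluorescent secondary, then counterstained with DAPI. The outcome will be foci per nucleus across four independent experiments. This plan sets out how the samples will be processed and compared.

All groups within an experiment will be stained together and scored blind with a single focus threshold, since uneven processing could mimic protection.

We considered whether a preliminary comparison of labelling conditions is needed. It is called for when terminal transferase tails DNA with a bulky dye-dUTP, because reaction time and natural dNTPs reportedly alter the count in ways that may not reflect breaks. Our foci come from antibody binding alone, with no tailing reaction, so the established staining times apply.

Coverslips will be blocked, incubated with the antibodies at their validated dilutions, and imaged at fixed settings. Each batch will include a secondary-only control. Nuclei will be outlined from DAPI, and those with uniform pan-nuclear staining will be tallied separately. We will score at least 100 nuclei per group and calculate one mean per group per experiment.

We will analyse those means by two-way analysis of variance, blocked by experiment, and report the interaction between pretreatment and radiation with its confidence interval. The study will proceed with our standard staining protocol unchanged.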